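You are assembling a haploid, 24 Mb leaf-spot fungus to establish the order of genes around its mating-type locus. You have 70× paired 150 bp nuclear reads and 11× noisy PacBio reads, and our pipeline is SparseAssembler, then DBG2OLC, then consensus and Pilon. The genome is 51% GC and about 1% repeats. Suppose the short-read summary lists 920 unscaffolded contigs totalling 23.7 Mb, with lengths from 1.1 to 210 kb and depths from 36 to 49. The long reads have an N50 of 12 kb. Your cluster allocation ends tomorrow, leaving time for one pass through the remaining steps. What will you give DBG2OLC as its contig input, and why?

The 920 contigs total 23.7 Mb, nearly your whole genome, and average about 26 kb. DBG2OLC uses them as anchors, rewriting each long read as the series of contigs it touches and overlapping reads on that basis. It therefore wants accurate, mostly unique sequence without speculative joins, and unscaffolded SparseAssembler output is what it was designed to take.

Collapsed repeats would be the main reason to filter, because they can connect unrelated regions. But your depths run only from 36 to 49, with nothing near double the typical value, which fits a genome with 1% repeats. There is also no low-depth group suggesting contamination or error contigs, and no very deep contig suggesting mitochondrial DNA. Depths below 70 are unsurprising, since assemblers commonly report k-mer coverage, which is lower than read coverage.

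Alternative haplotypes could confuse the anchors in a diploid, but your fungus is haploid and the assembly size isn't inflated. Its mating-type region should be present as a single version. At 51% GC, widespread coverage dropout is also unlikely.

Very short contigs can be hard to recognize in noisy reads, but your shortest is 1.1 kb, which should usually offer enough matching k-mers. A length cutoff could discard a useful anchor beside the locus. At the other end, reads lying wholly inside a 210 kb contig add little linking information, but what matters is reads crossing contig ends, and a 12 kb N50 should bridge most of these small gaps.

The thinnest resource is the 11× long-read coverage. It may leave some joins weakly supported, but that is within the range this hybrid approach is meant for. Scaffolding or reassembling first would use up your remaining time and could introduce false joins.

Give DBG2OLC the complete SparseAssembler Contigs.txt, all 920 contigs unchanged, and continue through consensus and Pilon. Before reporting gene order, confirm that individual long reads span any joins around the mating-type locus, which you can do on a laptop after the allocation ends. I am confident this is the right input, and reasonably hopeful that the region will come out in one piece.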